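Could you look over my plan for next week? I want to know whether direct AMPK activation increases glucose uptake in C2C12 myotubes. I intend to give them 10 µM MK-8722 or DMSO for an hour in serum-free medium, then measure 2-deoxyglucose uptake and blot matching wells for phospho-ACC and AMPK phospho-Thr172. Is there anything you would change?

Change the dose. Under your conditions, 10 µM impairs respiration, so extra uptake could reflect struggling mitochondria. Respiration is spared at 1 µM, so try that first.

Blot cells given vehicle or 0.1, 0.3, 1, 2.5 and 10 µM at equal DMSO, with the highest dose only for comparison. If phospho-ACC levels off before phospho-Thr172 climbs, take the first plateau dose. If they climb together, measure oxygen consumption, and go lower or change activator if it falls. Then measure uptake at the lowest dose giving strong phospho-ACC without signs of stress.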